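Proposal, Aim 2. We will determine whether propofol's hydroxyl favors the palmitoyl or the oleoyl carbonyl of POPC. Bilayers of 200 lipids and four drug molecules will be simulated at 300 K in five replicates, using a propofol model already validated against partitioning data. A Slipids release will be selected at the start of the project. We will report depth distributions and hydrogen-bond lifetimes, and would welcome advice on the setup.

Review. Referees usually challenge the drug parameters first, but the partitioning validation gives you a reasonable answer.

I would spend more words on the fact that this aim distinguishes two nearby sites on a shared scaffold. When a scaffold's parameters are adjusted to improve its own behavior, whatever branches from it may be rearranged. A pooled score can conceal this, because gains in one place offset losses in another.

Glycerol is your scaffold, and the carbonyls are the branches. If the model erases their difference in depth, you could report that propofol is indifferent between them when the lipid parameters made it so.

The 2020 release is tempting for its headgroup and glycerol order. In POPC, however, it gives overlapping ester depths, artificial splitting at sn-1 C2 and C3, and around four times the original's sn-1 order error, probably because the chains now emerge differently. Area per lipid is essentially the same.

Please name the original as your starting choice, and add a drug-free comparison of both releases with identical settings and both cutoffs at 1.4 nm. Report deviations from NMR separately for headgroup with glycerol, sn-1 and sn-2, counting a gap above 0.02 between hydrogens on one carbon as splitting. Require the sn-1 ester to be deeper beyond block-averaged uncertainty, noting that this criterion rests on structural reasoning. The consequences for solutes are not established, so budget to repeat the central propofol simulation with both releases.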